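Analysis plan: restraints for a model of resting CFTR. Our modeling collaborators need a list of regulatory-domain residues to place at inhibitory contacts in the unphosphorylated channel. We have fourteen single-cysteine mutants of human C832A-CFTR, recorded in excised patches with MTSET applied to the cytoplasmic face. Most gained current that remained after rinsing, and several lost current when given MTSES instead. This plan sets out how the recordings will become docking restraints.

Turning each persistent change into a restraint would force the model to satisfy contacts that may not exist. C832A still carries native cysteines. MTSET increases its current roughly two to three times, before or after PKA, and 50 µM MTSES causes deep inhibition that rinsing cannot reverse. Reports from different laboratories do not all agree, so we will first measure both effects in our parent construct.

**Exclusions.** MTSES recordings will supply no restraints, because dividing by a heavily inhibited control is unreliable. Questions about negative charge will go to separately validated aspartate or glutamate mutants.

**Recording.** Parent and mutants must share this sequence, and unmatched recordings will be repeated.

1. Collect at least three minutes in 1 mM ATP without PKA.
2. Apply 50 µM MTSET until the current levels off, and check whether more reagent adds anything.
3. Rinse with ATP present.
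4. Add 75 nM PKA and wait for a steady current.
5. Subtract leak, then compute F = I(after MTSET)/I(ATP alone) and A = I(after MTSET)/I(after subsequent PKA).

**Primary decision.** Only positions with F significantly above the parent's will advance. A stable rise near threefold gives no evidence of either labeling or function. Responsive positions can reach around ten- to twentyfold, which we will treat as a guide to scale only. A will accompany every F, since small baselines destabilize F and general potentiation largely cancels in A.

**Confirmation.** Each advancing position will undergo three further tests.

1. Fresh patches will receive MTSET after PKA. Stimulation that now matches the parent's favors relief of inhibition, without excluding direct stimulation.
2. An alanine mutant will test the native side chain, because an adduct can act on its neighbors and unmodified cysteine can preserve inhibition.
3. A lysine mutant will mimic the adduct, although PKA-independent activity would not prove that charge is responsible.

**Deliverable.** Responsive positions supported by alanine substitution will become candidate residue-level restraints. Other responsive positions will mark only a neighborhood, and parent-like positions will remain unrestrained.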